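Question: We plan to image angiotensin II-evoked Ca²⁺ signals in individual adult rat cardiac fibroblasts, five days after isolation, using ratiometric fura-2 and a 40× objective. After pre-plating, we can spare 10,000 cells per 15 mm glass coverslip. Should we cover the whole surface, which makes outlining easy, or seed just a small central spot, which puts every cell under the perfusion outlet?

Best answer: Uneven dye loading needn't decide this, since your ratio largely cancels it. The bigger difference is that the layouts give the cells different lives for days before an identical test, and physiology doesn't reset when a measurement starts. Bacteria unable to make a cofactor can multiply normally for hours inside host cells, probably on supplies from their earlier broth, so the assay ends up reporting on the preculture.

Your preculture variable is spacing. Adult mouse cardiac fibroblasts at around 60 cells/mm², which full coverage would give you, turn myofibroblast-like in about five days. Their Ca²⁺ release weakens and entry can become undetectable, by an unknown mechanism. In rat this is only a suspicion, but you would risk underestimating both signals.

Choose the spot. Set the 10,000 cells on dry glass in 10 µL, no more than about 6 mm across, keep it humid, and top up after 1–2 hours. Aim above roughly 300 cells/mm². To settle the matter for rat, run both layouts from one isolation and compare entry and the myofibroblast marker α-smooth muscle actin.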